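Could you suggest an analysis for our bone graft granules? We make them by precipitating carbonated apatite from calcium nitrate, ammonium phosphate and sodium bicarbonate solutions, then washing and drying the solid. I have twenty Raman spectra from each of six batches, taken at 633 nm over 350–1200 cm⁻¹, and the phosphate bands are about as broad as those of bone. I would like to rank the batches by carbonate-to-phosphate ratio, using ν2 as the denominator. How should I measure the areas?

The natural first choice is to draw a straight baseline under each band and integrate, and that is right for your granules.

It causes trouble in actual bone, where organic matrix adds a shoulder near 393 cm⁻¹ that must be fitted separately and excluded from the ν2 area. Your material is precipitated from inorganic salts and contains no collagen. There is no matrix shoulder to remove, and an organic component would only pick up noise or phosphate signal.

1. Remove cosmic-ray spikes and correct any fluorescence, treating all batches identically.
2. Overlay the batch means to see where the ν2 envelope, with maxima near 428 and 450 cm⁻¹, returns to background. Anchors around 370–378 and 495–505 cm⁻¹ are reasonable starting choices.
3. Subtract a line through those anchors and integrate the whole envelope, keeping the limits the same for every spectrum.
4. Measure the carbonate band near 1070 cm⁻¹ above its own local baseline. It overlaps ν3 phosphate, so use consistent limits and regard the area as a comparative index.
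5. Divide carbonate by ν2 for each spectrum, then report each batch's mean and spread. The twenty spectra describe variation within a batch and are not independent preparations.
6. Record the width of ν1 phosphate near 960 cm⁻¹. Relative ν2 area increases as crystallinity decreases, which matters if the batches differ markedly or you include a highly crystalline reference.

Finally, move the anchors and limits by a few wavenumbers and confirm that the order of the batches holds. Treat any that swap places as unresolved. If you later need carbonate as a weight percentage, calibrate against standards of known composition. For the ranking you describe, ordinary integration is enough.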